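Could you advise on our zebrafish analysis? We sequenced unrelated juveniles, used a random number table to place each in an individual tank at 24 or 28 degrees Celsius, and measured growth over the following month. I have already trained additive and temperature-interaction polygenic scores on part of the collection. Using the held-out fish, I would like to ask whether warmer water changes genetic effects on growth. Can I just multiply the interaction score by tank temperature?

Yes. Fit growth ~ S_add + temperature + S_int + S_int×temperature + covariates, where S_add and S_int are your two scores. Test the product using robust standard errors, since growth may vary more at one temperature.

That product can mislead when the exposure is a heritable trait whose own genetic effects depend on the outcome, as might happen if fish chose their temperature. The remedy then is to multiply by the exposure's polygenic score, still adjust for measured exposure, and check each direction. Your number table set the temperatures, so growth had no influence on them. Go ahead as you proposed.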